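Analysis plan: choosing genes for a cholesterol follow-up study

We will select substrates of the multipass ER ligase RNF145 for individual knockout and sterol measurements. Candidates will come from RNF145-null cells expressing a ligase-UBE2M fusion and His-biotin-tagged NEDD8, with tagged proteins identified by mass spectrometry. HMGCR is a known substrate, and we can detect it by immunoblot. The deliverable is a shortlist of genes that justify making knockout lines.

The shortlist depends on an active fusion, so construct selection comes first. We will build short, RING-free cytosolic fragments as well as the complete protein minus its RING. Relying on the latter could leave few candidates. In AMFR, that design is expressed but labels poorly, whereas short fusions containing the CUE domain label more and modify a membrane-anchored substrate. The reason is unknown, and RNF145, which has no CUE domain, may rank differently.

All fusions will be expressed in parallel, with unfused RNF145 as the baseline. We will blot for fusion protein, total NEDD8 conjugates and modified HMGCR. Unfused UBE2M and a binding-defective fusion will control for binding-independent labeling.

A construct of any length qualifies if it both raises total labeling and modifies HMGCR. If none qualifies, we will redesign. Otherwise two, where available, will proceed through nickel and streptavidin purification to mass spectrometry. We will check for known partners, exclude RNF145 peptides, and draw no conclusion about specificity from list length.

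Knockouts will be made for hits supported by endogenous co-immunoprecipitation, purified-protein binding and denaturing ubiquitination assays with and without RNF145 overexpression.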